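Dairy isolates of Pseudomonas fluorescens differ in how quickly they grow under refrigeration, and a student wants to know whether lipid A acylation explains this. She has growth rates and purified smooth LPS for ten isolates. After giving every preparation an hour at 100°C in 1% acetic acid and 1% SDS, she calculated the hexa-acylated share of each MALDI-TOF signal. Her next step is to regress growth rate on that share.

The regression inherits whatever shaped its predictor. Let p be the true hexa-acylated share, and let a and b be the fractions of hexa-acylated and other lipid A released. Intact LPS is nearly invisible, so, ignoring ionization differences, the observed share is

q = ap / [ap + b(1 − p)].

When release is nearly complete, a and b approach one and q approaches p. When it is poor, they may differ, and the slope could reflect hydrolysis behavior. Uniform treatment offers no protection, since one isolate may demand some four times the acid, SDS and heating of another. How often this happens is unknown.

She must therefore establish release for each isolate before fitting. On silver-stained SDS-PAGE, the treated ladder should be fainter than a one-tenth load of untreated LPS. Failing isolates move to 2% acid and SDS, then 4%, with hourly checks over four hours. She should recalculate q at the least severe passing condition and verify it on independently prepared LPS, using 1 M acetic acid at 100°C for 1.5 to 4 hours. Treating a readily cleaved isolate both gently and strongly will show whether acid itself lowers q.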